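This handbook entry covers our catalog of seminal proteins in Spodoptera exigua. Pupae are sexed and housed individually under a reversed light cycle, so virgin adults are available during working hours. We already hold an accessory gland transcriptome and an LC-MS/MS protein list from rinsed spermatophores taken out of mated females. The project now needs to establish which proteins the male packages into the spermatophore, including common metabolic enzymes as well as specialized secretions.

Collect spermatophores that males finish outside the female. Once started, a male of this species carries on to completion after his partner is removed. Dissected specimens have formed against female tissue and may retain her proteins despite rinsing. Subtracting a virgin female list is no cure, because it discards shared enzymes that he really supplies.

1. **Run a few pilot pairs.** Completion time, success rate and the best separation technique are not established. Follow steps 2 to 5, note when growth stops, and compare the bulb, neck and filling with specimens dissected directly after natural matings.
2. **Pair virgins in the dark period and watch continuously.** You need to know when coupling begins.
3. **At five minutes, ease the pair apart and remove the female.** This is the decisive step, since production has begun and the rest will happen away from her secretions. Pulling hard can injure his genitalia.
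4. **Leave the living male in a clean container.** He needs to keep working, and clean surroundings limit stray protein.
5. **Take the completed spermatophore from him with clean forceps.** Reject partial or damaged ones, which may lack components.
6. **Snap-freeze after a short, fixed delay, and extract with protease inhibitors.** Cleavage still occurs in external spermatophores, pointing to proteases from the male himself.
7. **Include semi-tryptic peptides in the search.** A strictly tryptic search misses ends created before your digest.
8. **Run reference samples alongside.** Virgin male accessory glands show proteins before transfer. Natural spermatophores and virgin reproductive tracts of both sexes help reveal missing components and female traces from the brief coupling. Investigate shared proteins before deleting any.

Describe the samples as having minimal female material. Their purity is inferred from how they form, the supporting immunoblot evidence covers only one protein, and their equivalence to natural spermatophores across the proteome is untested.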